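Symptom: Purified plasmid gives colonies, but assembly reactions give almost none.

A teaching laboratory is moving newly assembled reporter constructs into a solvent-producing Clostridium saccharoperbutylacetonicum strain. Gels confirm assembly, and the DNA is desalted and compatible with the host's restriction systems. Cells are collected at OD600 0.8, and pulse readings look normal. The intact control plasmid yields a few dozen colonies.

The cells may be barely competent, which intact plasmid can conceal. Growing them denser adds biomass but may reduce uptake. Instead, start five times more culture, harvest at OD600 0.2–0.25, wash twice with ice-cold anaerobic electroporation buffer and concentrate 200-fold. This advice comes from C. acetobutylicum, where gains can be very large but are inconsistent across laboratories. Confirm it in your strain by transforming the control plasmid into cells from several harvest densities, holding final cell concentration and recovery time constant. Retry the assemblies with the best preparation.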